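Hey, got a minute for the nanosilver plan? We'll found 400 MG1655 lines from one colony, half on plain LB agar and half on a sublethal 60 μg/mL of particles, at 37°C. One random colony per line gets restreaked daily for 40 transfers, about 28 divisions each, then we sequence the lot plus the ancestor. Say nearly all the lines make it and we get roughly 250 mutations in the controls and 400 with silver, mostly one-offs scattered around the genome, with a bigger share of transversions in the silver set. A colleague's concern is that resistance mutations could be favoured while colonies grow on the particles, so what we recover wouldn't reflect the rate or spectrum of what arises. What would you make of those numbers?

On the face of it, silver raises the mutation rate about 1.6-fold. Each arm has roughly 224,000 generations, giving 1.1 versus 1.8 mutations per thousand genome replications, a gap well beyond counting noise.

For selection to explain that, about 150 of the 400 mutations would have to be there because they helped on silver. But each colony starts from one cell and you pick at random, so the effective population is only around 15. A mutant needs a large advantage, roughly several percent or more per division, to gain much ground, and few mutations offer that. Those that did should pile up in a handful of genes, such as cusS or ompR, across independent lines. You'd have mostly scattered one-offs, and with nearly every line surviving, there's little room for bias from line loss either.

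So I'd take the numbers as they stand: growth on these particles raises the rate by about 60% and shifts the spectrum towards transversions, with the class counts telling you how firm that shift is.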